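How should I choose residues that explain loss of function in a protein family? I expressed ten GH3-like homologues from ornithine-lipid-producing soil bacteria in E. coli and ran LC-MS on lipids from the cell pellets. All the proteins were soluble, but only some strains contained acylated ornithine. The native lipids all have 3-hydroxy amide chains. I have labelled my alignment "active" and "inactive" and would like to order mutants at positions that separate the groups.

Check those labels before ordering anything. A working GH3-like enzyme can leave no detectable product in living E. coli, perhaps because little free fatty acid is available. You could end up comparing two groups of active proteins.

Rescore all ten in crude lysate. Dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100, resuspend in Tris and sonicate for 20 minutes. Make up to 200 µL with 100 µL extract (about 1.5 mg/mL protein), 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine. For LC-MS, 1 mM ornithine is a sensible but untested start. After 30–60 minutes at 30°C, extract by Bligh–Dyer and pool replicates for analysis.

Give every protein palmitate and the expected hydroxy acid in separate tubes. The hydroxy acid alone may react so weakly that you mislabel enzymes again. Require products to be absent with empty vector and much reduced without ATP, magnesium or fatty acid.

This recipe derives from one enzyme, so try other chain lengths on remaining negatives. Then regroup your alignment and choose residues.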